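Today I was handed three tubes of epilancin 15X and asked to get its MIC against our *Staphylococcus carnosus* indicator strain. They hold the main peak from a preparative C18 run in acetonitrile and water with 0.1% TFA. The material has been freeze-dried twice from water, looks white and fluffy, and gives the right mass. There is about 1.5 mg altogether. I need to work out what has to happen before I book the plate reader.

A quick assay would probably give me an MIC that is much too high. Drying from water leaves trifluoroacetate on the basic residues, which lowers apparent potency even when there is too little to affect the cells. Adjusting for its weight won't fix that.

I'll dissolve the material in about 4.5 mL of 2 mM HCl, freeze it in liquid nitrogen and lyophilize overnight, at least three times in all. Only afterward will I add sterile water, measure the concentration and make dilutions. The plates must wait four to five days.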